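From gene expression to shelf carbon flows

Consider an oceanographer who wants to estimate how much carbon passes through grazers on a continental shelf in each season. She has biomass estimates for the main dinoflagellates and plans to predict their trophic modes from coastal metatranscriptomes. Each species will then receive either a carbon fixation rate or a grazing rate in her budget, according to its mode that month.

Bin the transcripts against two references containing those species before assigning any rates. For some coastal dinoflagellates, identical reads yield summer heterotrophy with one database and continuous phototrophy with another, which would reverse their role in a budget.

Keep all other settings equal and compare samples classifiable in both runs. Screen the calls for conflicts with photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy expression. The oceanographer should budget a predicted switch only where both references and those pathways support it. For disputed species, she should calculate both flows and report the allocation as unresolved.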